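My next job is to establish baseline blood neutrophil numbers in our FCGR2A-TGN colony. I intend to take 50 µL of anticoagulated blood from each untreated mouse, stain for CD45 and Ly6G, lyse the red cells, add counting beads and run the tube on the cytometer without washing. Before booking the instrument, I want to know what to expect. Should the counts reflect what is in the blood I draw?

This strain does make me think about missing neutrophils. When its blood goes through negative selection, untreated donors can yield far fewer cells than platelet-depleted donors, possibly because platelet-bound neutrophils are pulled out with the unwanted cells. Depletion is worth piloting when those aggregates are common and isolations keep falling short.

But my samples go to the cytometer as lysed whole blood. The beads are only a counting reference, and nothing is captured or thrown away. A neutrophil carrying platelets still stains for Ly6G and still gets counted, provided my gates aren't needlessly tight. Depleting platelets would add a procedure and might even raise the circulating count that I'm supposed to measure.

So I expect the counts to reflect the sampled blood, with ordinary variation between mice. Neutrophils per µL will be the Ly6G-positive events divided by the bead events, multiplied by the number of beads added and divided by 50 µL. I'll keep the bleeding site and time of day consistent and go ahead with untreated mice.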